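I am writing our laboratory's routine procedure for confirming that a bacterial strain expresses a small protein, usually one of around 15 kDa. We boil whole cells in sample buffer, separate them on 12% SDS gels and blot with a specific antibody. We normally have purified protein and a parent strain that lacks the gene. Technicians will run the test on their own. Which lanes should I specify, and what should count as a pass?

Make the reference lane purified protein mixed into parent lysate, and require it from the first run. Lysate can consistently slow a small protein, leaving it above the very same molecule loaded alone. A rule demanding alignment with pure standard could therefore fail good strains every time.

1. Verify that the standard is the same mature, untagged protein. A tagged version may run a couple of kilodaltons above the native one, even after mixing.
2. Grow the test and parent strains under identical conditions, and prepare equal cell equivalents for each lane.
3. Divide the parent material in two. Before sample buffer goes in, spike one portion with enough standard to resemble the test band in intensity.
4. Run four adjacent lanes containing standard alone, spiked parent, test sample and unspiked parent.
5. Record the distance between the bands in the first two lanes. This is the shift due to lysate. There is no established figure for it, so derive the allowed tolerance from repeats on your own equipment.
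6. Pass the strain when its band lines up with the spiked parent and the unspiked parent shows nothing there. Tell technicians that the test and spiked bands may both lie a little above the pure one, while staying near the expected mass.
7. Resolve unclear results by putting standard into the test lysate. A single heavier-staining band points to a lysate effect. Two persistent bands suggest something like degradation or incomplete processing. You can also hold the standard constant and reduce the parent lysate to see whether the gap closes.

State two limits in the procedure. The effect is documented for the fimbrial subunit CfaB in one laboratory's system, with the responsible component unknown, so the spiked lane must decide for each new protein. Also, a pass shows only that the protein is made. Any claim of surface display needs antibody agglutination or immunogold microscopy.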